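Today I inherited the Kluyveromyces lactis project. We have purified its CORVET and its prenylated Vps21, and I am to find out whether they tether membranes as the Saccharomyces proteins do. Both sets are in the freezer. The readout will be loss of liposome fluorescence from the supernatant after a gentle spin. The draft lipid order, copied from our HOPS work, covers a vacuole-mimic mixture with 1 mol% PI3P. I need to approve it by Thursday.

I need much more PI3P on that order. Saccharomyces CORVET tethers efficiently at around 10 mol%, so at 1 mol% even my reference could look dead. That figure rests on little evidence and is untested for K. lactis, which makes it only my starting point.

I won't recover the cost by dropping other lipids, since the Saccharomyces complex fails on dilinoleoyl PC/PE alone even with plentiful PI3P. Palmitoyl-oleoyl stocks won't do either. My fixed components, in mol%, will be 18 dilinoleoyl PE, 18 soy PI, 8 ergosterol, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 1 diacylglycerol and 1 fluorescent PE. Long-chain PI3P and dilinoleoyl PC will share the remaining 47.6. I'll make 10 mol% PI3P first, then 2, 5 and 15 if money allows.

For each species, I'll use 100 nm vesicles with one GTP-loaded Rab per 1,000 lipids, mixing 0.17 mM lipid with 100 nM complex. After 10 minutes at 27 °C and 5 minutes at 2,500 × g, I'll compare the fraction of fluorescence lost with buffer-only and Rab-free tubes. If only K. lactis fails, it may still just prefer different lipids.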